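Dear student,

An immunologist would naturally assume that more bacterial material in the colon wall means a leakier gut. Yet healthy green monkeys, with intact linings, stain like some chronically infected macaques, possibly because their immune cells retain the material. When a reading has two sources, a group rich in one gets credited with the other. Now to your project.

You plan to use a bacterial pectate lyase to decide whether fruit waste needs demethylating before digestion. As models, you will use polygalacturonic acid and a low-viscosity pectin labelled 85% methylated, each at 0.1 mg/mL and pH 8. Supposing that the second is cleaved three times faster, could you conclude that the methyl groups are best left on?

Your two materials may differ in more than the property you chose them for, and any other difference that raises the reading will be counted as its effect. Rate is your stain, methylation your leakiness, and chain length your species difference. Low viscosity hints at short chains, on which several lyases run faster, though that is only a correlation. You might therefore skip a useful treatment.

So you couldn't conclude it yet. Chain length can predict activity better than methylation does. Size your candidates by size-exclusion chromatography, measure their methylation, and select three similarly long ones near 0, 55 and 80%.

There is also something the monkeys can't teach you. Methylation often moves Km far more than Vmax, so an advantage in dilute solution can disappear or reverse in concentrated waste. Assay all three from 0.01 to 2 mg/mL, fit Km and Vmax, and make your claim only for the concentrations tested.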